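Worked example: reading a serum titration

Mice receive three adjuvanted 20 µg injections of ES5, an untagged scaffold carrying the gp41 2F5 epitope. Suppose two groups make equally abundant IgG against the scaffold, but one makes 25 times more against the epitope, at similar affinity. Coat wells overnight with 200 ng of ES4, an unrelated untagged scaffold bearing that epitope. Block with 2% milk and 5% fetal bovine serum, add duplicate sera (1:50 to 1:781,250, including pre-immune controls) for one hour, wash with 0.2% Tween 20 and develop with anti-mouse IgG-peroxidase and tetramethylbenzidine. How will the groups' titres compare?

The colour reports mouse IgG retained in the well. Since ES4 shares only the graft with ES5, and neither has a tag, antibodies against the ES5 scaffold should wash away while epitope antibodies remain.

Could IgG sticking to the plastic or the rest of ES4 imitate that signal? To compress the difference, it would have to rival the weaker group's specific binding near its endpoint. With milk and serum blocking and Tween washes, such sticking is usually small and fades within the first dilutions. If there were no epitope antibodies, you would see low, rapidly vanishing curves close to your pre-immune controls. Immunisation can raise background somewhat, but that matters only if the weaker response is barely detectable.

Saturation could also hide the difference at 1:50, where both groups may plateau, but your series spans more than 15,000-fold and should resolve the descending parts of both curves.

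You should therefore see roughly parallel curves, with the stronger group's titre about 25 times higher at the same absorbance cutoff. That is two steps in a fivefold series, for example 1:31,250 against 1:1,250. The equal anti-scaffold responses will not appreciably narrow the gap.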